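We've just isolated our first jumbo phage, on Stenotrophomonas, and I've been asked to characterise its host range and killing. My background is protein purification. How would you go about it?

I'd measure host range by efficiency of plating, then follow killing in a plate reader. Get a dependable plaque assay first, because jumbo phages diffuse poorly and can be almost invisible in standard top agar.

1. Mix 100 µL of fresh culture with diluted phage and 3 to 4 mL of LB containing 0.3% agarose and a few mM magnesium and calcium, then pour over LB agar. Start at 30°C and compare 37°C, since infection can depend on temperature.

2. Purify through three rounds of single plaques, then soak nearly confluent plates in SM buffer to make a stock of 10^9 PFU/mL or more. Use a 0.45 µm filter, as finer ones can retain jumbos, and check sterility. Store at 4°C and avoid vortexing.

3. Gather 20 to 30 diverse Stenotrophomonas isolates and a few relatives, such as Xanthomonas. S. maltophilia is normally handled at containment level 2.

4. Spot 5 µL of tenfold dilutions on each lawn, and confirm positives with full overlays. Efficiency of plating is the titre on the test strain divided by that on the isolation host. Record clearing without individual plaques separately, because it doesn't demonstrate replication.

5. Infect about 10^7 CFU/mL in 200 µL wells at phage-to-cell ratios (MOIs) from 0.001 to 10. Read OD600 every ten minutes for 24 hours with shaking, including cells-only and medium-only wells, on three separate days. Compare each strain's infected and control areas under the curve over the full 24 hours. Some jumbos lyse cultures only after the control reaches stationary phase, so stopping there, as the conventional virulence index does, can miss susceptible strains. Yours may not do this, so check the curves, and run longer if they're still falling at 24 hours. Report time to lysis and regrowth separately.

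6. Confirm killing with colony counts, washing away free phage before plating. If you need latent period and burst size, add adsorption and one-step growth experiments, allowing two to three hours because jumbos can be slow.

If plaques remain uncountable, use endpoint dilution in broth, or qPCR to show replication. Treat titre as you would enzyme activity in a purification table and measure it after every step, especially spins, which can pellet jumbos along with the debris.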